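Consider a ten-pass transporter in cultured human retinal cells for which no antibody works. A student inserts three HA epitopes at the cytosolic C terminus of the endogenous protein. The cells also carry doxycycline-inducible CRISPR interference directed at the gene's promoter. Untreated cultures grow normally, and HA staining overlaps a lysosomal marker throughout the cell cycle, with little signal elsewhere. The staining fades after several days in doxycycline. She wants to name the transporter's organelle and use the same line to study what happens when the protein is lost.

She can do both with this line. The deciding consideration is what has been attached to the protein being imaged.

A second line is needed when an unknown location would otherwise be read from a degron fusion. A mini auxin-inducible degron with epitopes adds roughly 11 kDa, and it can leave most of a multipass protein in an earlier secretory compartment even while the cells grow well. In that case, location should come from a separate knock-in bearing only a small epitope.

Here, depletion acts on transcription, and the protein carries only about 3 to 4 kDa of epitope. Her line already is the small-epitope knock-in, so there is no degron fusion to compare with it.

She should therefore proceed as usual. She subtracts background, measures the fraction of each cell's HA signal within the lysosomal mask, and reports the tagged transporter as lysosomal. She then induces knockdown, confirms protein loss by blotting, and scores the phenotype against uninduced cells and doxycycline-treated cells carrying a non-targeting guide.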